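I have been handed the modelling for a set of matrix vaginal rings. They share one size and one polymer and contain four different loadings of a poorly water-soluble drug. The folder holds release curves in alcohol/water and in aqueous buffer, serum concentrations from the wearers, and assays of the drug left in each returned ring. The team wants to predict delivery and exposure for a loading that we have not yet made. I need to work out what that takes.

Most people would first scale by sink release or by the square root of loading. Both assume that the matrix controls delivery. But the vagina holds only about 0.5–0.75 mL of fluid, which can apparently saturate despite continuous absorption. Above a threshold loading, extra drug then adds almost nothing, and scaling could overpredict two- or threefold.

So my first job is to look for that ceiling. Loading minus residual drug gives me the mass released during wear. Overlapping aqueous curves are a warning, especially if worn rings retain most of their drug and release far less than in sink tests. In that case I will provisionally predict the same mass for higher loadings. A closed vessel can saturate when the body does not, so I need a second worn loading to confirm it. The sink test stays for discriminating batches.

Then I will build the correlation.

1. I fit each sink curve as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where P0 is the burst, A is the fast pool and B = loading − P0 − A. The burst needs samples within the first eight hours.
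2. I fix the amounts, divide both rates by (1 + γ), and solve for the γ that reproduces mean in vivo release at removal.
3. I repeat this for every loading. This matters most, because a shared γ cannot reproduce a ceiling. I fit γ against loading, perhaps with a quadratic, and only interpolate.
4. I feed the slowed rate into a population pharmacokinetic model with separate burst and sustained absorption rates and log-normal variability on γ, fitting serum concentrations and individual released amounts together.
5. I withhold one loading, refit and predict it, aiming for errors within 10% for area under the curve and peak concentration.

The evidence comes from one product, saturation was inferred, and peaks may miss that target. I must establish any ceiling afresh for our drug, polymer and dimensions, and remember that loading still matters near depletion.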